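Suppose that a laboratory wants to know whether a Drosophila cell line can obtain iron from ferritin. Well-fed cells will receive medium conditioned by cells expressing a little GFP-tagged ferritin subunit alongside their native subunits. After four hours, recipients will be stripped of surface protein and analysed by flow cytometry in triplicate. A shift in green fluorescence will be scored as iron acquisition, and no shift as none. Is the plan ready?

Ferritin stuck to the outside might mimic uptake, but the stripping step addresses this.

The weakness lies in the exchange rate between what is detected and what is wanted. If one label stands for a great many cargo molecules, a useful quantity can enter without lifting the signal above background. The design also assumes that labelled carriers enter as readily as native ones.

Here a cage may contain thousands of iron atoms and only a few tags, or none. Cells could thus be supplied and still be scored negative. The fly prothoracic gland gives reason for caution, since it apparently obtains ferritin iron although ferritin-GFP goes undetected. A ratio near one tag per thousand atoms may be responsible, or GFP may obstruct uptake. Whether this cell line shares the difficulty remains to be checked.

The plan therefore needs a different primary measurement, the correction of iron deficiency. Well-fed cells have nothing to correct, so deplete them with a chelator, wash it away, and verify that endocytosis is normal. Choose a marker, such as aconitase activity, and establish that it follows iron status in these cells. Compare unconditioned medium with media from untagged donors that were iron-loaded or iron-depleted and then washed. Add a free-iron control, and medium from loaded donors verified to lack transferrin. Implicate ferritin when recovery depends on donor iron and neither transferrin nor free iron accounts for it, then check that purified loaded ferritin outperforms its empty and heat-denatured forms.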